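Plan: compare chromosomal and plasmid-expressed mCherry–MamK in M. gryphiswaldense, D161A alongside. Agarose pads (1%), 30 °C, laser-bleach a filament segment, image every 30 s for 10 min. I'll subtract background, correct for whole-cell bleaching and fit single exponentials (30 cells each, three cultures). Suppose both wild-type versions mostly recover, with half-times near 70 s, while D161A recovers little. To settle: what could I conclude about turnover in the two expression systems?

A bleached filament segment regains fluorescence as unbleached subunits replace bleached ones, through exchange or treadmilling. For MamK this depends on ATP hydrolysis, which D161A impairs. The half-time reports the pace of replacement, and the plateau reports the mobile fraction.

Could the recovery instead be mCherry returning from a reversible dark state, or new protein maturing? Either would also restore signal in D161A, which has the same fluorophore and imaging conditions, yet it recovers little. Synthesis and maturation are also too slow to replace most of the signal within a few minutes. Frames every 30 s are adequate for a 70 s half-time, and 10 min covers more than eight half-times, so the plateau is well defined.

I could conclude that mCherry–MamK filaments turn over at similar rates in both expression systems, with half of the recoverable signal returning in a little over a minute, and that this turnover depends on an intact ATPase. Plasmid expression does not appreciably change it. I'll report half-times and mobile fractions with confidence intervals across the three cultures.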